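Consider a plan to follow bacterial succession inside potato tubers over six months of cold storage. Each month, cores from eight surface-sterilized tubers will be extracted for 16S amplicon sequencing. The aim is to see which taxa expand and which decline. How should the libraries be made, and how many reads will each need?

Start with what gets copied. The primers yield B bacterial molecules, together with P from plastid and M from mitochondrial rRNA genes. The bacterial fraction is f = B/(B + P + M), so N reads supply only Nf useful ones. Reaching the depth D at which bacterial rarefaction curves flatten requires N ≥ D/f. Deleting plant reads afterwards adds nothing to Nf.

The economical move is thus to shrink P and M. V5–V7 primers (799F/1193R) and gel excision bring them near zero in some plants, yet leave f below 0.1 in others. Measure f by sequencing about three tuber extracts this way, alongside a blank.

Whichever term stays large identifies the organelle to block. An oligo that matches its potato gene perfectly, and bacteria poorly, should suppress that term when present in the first PCR. A 3′ C3 spacer stops the oligo from being extended.

Because laboratories obtain unequal improvements, verify the expected rise in tubers with paired blocked and unblocked libraries, confirming that taxa persist at equal Nf. Then hold the better protocol constant across all months and calculate N from the lowest f.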